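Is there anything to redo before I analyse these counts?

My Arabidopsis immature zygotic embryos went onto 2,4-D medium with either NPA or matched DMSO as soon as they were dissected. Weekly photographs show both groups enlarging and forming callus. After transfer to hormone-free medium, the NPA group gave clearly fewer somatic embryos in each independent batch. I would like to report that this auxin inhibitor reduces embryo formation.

A quick reading of low counts can mistake dead explants for a developmental effect, but nothing here suggests that mistake. The concern arises when freshly dissected embryos go directly onto the biosynthesis inhibitor yucasin, which, on one laboratory's evidence, can kill them all. In that case, you give them a day without inhibitor first and confirm survival before interpreting the yield.

You used NPA, a transport inhibitor that can be applied from dissection. Your photographs also show that the treated tissue kept growing. There is no reason to repeat the experiment with a delayed start.

Go ahead with the ordinary analysis. For each plate, calculate the fraction of explants that formed embryos and the number of embryos per explant. Compare NPA with DMSO within each batch, and report the difference and its uncertainty across independent batches. State the dose and exposure period, and include representative photographs. You can then say that NPA reduced somatic embryo formation under your conditions, which is consistent with a role for auxin transport.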